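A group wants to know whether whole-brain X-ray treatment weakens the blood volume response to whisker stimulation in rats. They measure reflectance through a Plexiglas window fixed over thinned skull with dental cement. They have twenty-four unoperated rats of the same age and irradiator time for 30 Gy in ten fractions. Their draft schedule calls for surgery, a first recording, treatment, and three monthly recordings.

**1. What is wrong with the usual approach of imaging each rat before and after treatment?**

It puts the window in the beam. A course of X-rays can degrade a cemented Plexiglas window, and blur or stray light can then shrink the measured response even if the vessels behave normally.

**2. Would sham rats with windows solve this?**

No. Their windows receive no dose, so optical damage occurs only in the treated group, exactly where vascular injury is expected.

**3. What schedule should replace the draft?**

Randomize the rats to radiation or sham anesthesia, and finish all ten fractions before any surgery. Implant both groups roughly one to two weeks later, as scalp and weight permit. After recovery, image them at matched animal and window ages, checking raw reflectance and vessel sharpness at fixed settings. The unirradiated cohort replaces the pretreatment recording.

The surgical interval is unvalidated, and the evidence for window damage is thin and comes from mice. To keep a baseline, first verify that irradiated and sham windows stay optically equivalent in living rats throughout follow-up.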